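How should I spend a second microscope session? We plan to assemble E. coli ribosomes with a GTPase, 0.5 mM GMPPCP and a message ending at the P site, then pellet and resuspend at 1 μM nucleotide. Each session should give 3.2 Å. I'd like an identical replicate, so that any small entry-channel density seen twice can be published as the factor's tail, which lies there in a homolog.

Best answer: Both samples would have a deliberately unfilled site and the same early dose of a potential ligand. Anything a recipe deposits in such a site can reproduce as faithfully as a real contact.

Your channel lacks RNA, so GMPPCP might lodge there both times and pass for a confirmed tail. That is a suspicion for bacteria, resting on slim mammalian evidence, but pelleting and a 500-fold dilution on paper don't exclude it.

Process the first dataset before booking the second. If the density is isolated and nucleotide-sized, fit GMPPCP ahead of the tail. If it fits, regard it as a probable artifact, and use session two for a sample with GMPPCP omitted or substituted, checking that the factor still binds. Compare at matched resolution, where density due to the reagent should vanish or change.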